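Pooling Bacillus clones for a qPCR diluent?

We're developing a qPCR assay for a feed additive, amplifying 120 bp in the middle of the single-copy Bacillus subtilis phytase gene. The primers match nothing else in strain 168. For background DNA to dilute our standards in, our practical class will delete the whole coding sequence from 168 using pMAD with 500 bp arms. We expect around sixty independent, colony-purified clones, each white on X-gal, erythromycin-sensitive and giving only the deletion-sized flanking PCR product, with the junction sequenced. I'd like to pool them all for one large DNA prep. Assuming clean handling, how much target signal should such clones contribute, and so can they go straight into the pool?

A correct deletion removes the amplicon entirely, and the primers have no other match, so a pure, correct clone should contribute nothing. The issue is whether these checks establish absence at qPCR sensitivity in all sixty.

After integration, the chromosome holds both alleles. The second crossover that leaves the deletion does not destroy the phytase gene: it moves it onto the excised plasmid, which must then be lost. White, erythromycin-sensitive colonies are good evidence against intact pMAD remaining in most cells. They do not exclude a rearranged remnant, a fragment inserted elsewhere in this naturally transformable organism, or a small minority of cells retaining the gene. Colony purification makes mixtures unlikely, but cannot remove an inherited copy.

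The flanking PCR excludes ordinary wild-type revertants. However, it favours the shorter product and cannot see a displaced copy lacking its primer sites. Sequencing confirms only the junction that amplified. None of these checks asks whether the internal 120 bp remains somewhere in the cell, and clean handling does not address that.

Such exceptions should be uncommon, but pooling gives sixty chances to include one, irreversibly. Ten nanograms of this DNA represents about two million genomes. One clone retaining a single copy per genome would therefore supply roughly 35,000 targets per reaction at that loading. Even a clone with one positive cell per thousand would supply about 35, enough to distort the lowest standards. Extra clones add no useful diversity to the diluent, while testing them takes little more than a plate or two.

Do not pool them untested. I expect most clones, quite possibly all, to give no target signal, but a retained copy is a risk these checks leave open, and I cannot put a reliable frequency on it. Run the 120 bp qPCR on each clone's DNA at the intended background loading, and pool only the negatives.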